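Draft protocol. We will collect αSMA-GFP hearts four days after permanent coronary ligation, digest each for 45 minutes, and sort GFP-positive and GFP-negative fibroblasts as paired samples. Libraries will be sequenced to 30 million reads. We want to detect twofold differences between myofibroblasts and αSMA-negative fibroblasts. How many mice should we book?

Comments. The power calculation rests on a group identified by elimination. Such a group inherits everything that the label fails to reach, and replication cannot remove that bias. In developing cortex, assigning every untraced neuron to a second class misplaces the earliest-born ones, which small tracer injections miss.

Your dark fraction would inherit myofibroblasts, so true twofold differences would look smaller and the experiment would be underpowered.

On day 4 the green cells are nearly 90% genuine, but about 80% of αSMA-positive cells lack GFP, probably because it appears late. If half your fibroblasts express αSMA, so will about 45% of your controls. Settle the sort before the numbers.

1. Co-stain GFP and αSMA in a day 4 pilot.
2. Trial an αSMA antibody sort of fixed cells with RNase inhibitors, and check RNA quality.
3. If that fails, validate day 10, when sensitivity and purity exceed 90%, accepting the changed biology.
4. Confirm that the negatives lack αSMA, then calculate mouse numbers from those fractions' variability.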